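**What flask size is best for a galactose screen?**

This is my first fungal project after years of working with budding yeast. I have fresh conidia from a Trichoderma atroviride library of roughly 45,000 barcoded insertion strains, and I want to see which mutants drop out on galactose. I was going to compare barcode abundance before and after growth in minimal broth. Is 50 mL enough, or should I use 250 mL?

Use plates instead. Broth-grown mycelium can leave replicates barely correlated, at roughly 0.1, while new conidia from agar should get you closer to 0.6.

Keep some inoculum as a reference, and spread the rest on minimal agar with 1% galactose or 1% glucose. After about 84 hours at 28 °C, sequence barcodes from each replicate's mixed spores. Trust genes depleted against both inoculum and glucose, which weeds out generally poor sporulators.

The evidence is sparse, so check your own replicate correlations in a pilot, even if known galactose genes drop out.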